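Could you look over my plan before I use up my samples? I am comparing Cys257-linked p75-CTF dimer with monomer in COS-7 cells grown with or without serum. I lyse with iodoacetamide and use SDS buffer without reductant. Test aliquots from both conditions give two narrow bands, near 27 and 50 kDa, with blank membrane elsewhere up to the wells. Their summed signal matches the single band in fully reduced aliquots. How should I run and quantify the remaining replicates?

Keep your reductant-free buffer. This fragment causes trouble when leaving out reductant produces a heavy smear and a depleted monomer band, probably because protein is caught in aggregates. In that situation, 1% β-mercaptoethanol can clear the lane while retaining the transmembrane dimer. Your two narrow bands already account for the fully reduced signal in both conditions, so there is no sign of missing material to recover. Adding reductant would only introduce a chance of splitting some dimer.

Continue to lyse on ice with protease inhibitors and 10 mM iodoacetamide. Load equal protein, give every tube the same heating and time in buffer, and place both growth conditions on each gel. Keep the fully reduced control a few empty lanes away, since its reductant can diffuse sideways. Include a C257A sample to confirm which cysteine holds the upper band together.

Probe for the intracellular domain, choose an unsaturated exposure, subtract background and divide dimer by monomer in each lane. Compare those values across independent cultures, treating them as relative measurements rather than exact proportions inside cells.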